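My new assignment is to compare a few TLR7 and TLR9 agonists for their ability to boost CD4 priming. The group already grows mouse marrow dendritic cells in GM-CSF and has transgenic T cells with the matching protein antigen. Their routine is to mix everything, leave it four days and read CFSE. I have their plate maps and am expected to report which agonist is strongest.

Above all, I need to cross two inhibitors from setup, giving solvent, 40 μM L-NMMA, 10 μM indomethacin and both. These agonists draw nitric oxide and prostaglandin E2 from the dendritic cells, so the routine plate could make a strong stimulant look worse than antigen alone. If I blocked only nitric oxide synthase, the prostaglandin would keep holding the T cells back, and I might wrongly dismiss suppression.

Each arm needs its own antigen-only denominator, because the drugs raise that response as well. I'll include antigen-free wells to spot killing. On day four I'll collect division, live counts and CD4 death, plus supernatant for nitrite and prostaglandin E2.

It will be tempting to call the doubly inhibited order the real one. However, the agonist that suppresses least and induces the least of both mediators without drugs may do better in an animal. I'll therefore show stimulation and suppression side by side. That link is only a sparsely supported correlation, so my ranking stays provisional until we measure expansion in mice around day eleven.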